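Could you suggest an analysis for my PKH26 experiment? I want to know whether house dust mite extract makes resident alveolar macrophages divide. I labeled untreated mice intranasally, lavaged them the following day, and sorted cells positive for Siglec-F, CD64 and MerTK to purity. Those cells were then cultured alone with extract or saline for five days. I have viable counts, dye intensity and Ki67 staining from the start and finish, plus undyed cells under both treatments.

Your start and finish measurements will do. Extra specificity checks during exposure matter in an allergen-challenged lung, where dendritic cells can temporarily acquire dye and be mistaken for resident macrophages. Your wells contain only macrophages purified before exposure, so there are no dendritic cells to misclassify.

Gate live single cells and set background from the matching undyed wells. Compare the change in cell number and Ki67-positive fraction between extract and saline, treating each donor mouse as a replicate. Increases in both support division, with dimmer dye as secondary evidence.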